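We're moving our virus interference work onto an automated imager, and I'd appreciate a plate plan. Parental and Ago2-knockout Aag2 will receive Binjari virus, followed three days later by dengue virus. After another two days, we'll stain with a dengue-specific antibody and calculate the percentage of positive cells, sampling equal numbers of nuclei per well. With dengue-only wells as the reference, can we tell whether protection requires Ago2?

A quick analysis could score a badly damaged knockout cell as a protected one and wrongly dismiss Ago2. Binjari drives this line's viability below half of normal in around four days. Injured cells can still have countable nuclei and probably support less dengue replication, so equal sampling is no safeguard. Dengue-only wells miss the injury altogether.

Begin with companion plates holding Binjari-only and uninfected wells of both lines, in triplicate. Take bright-field images and run MTT assays on days three and five, normalising each line to its own uninfected wells. A distinctly larger loss in the knockout, or severe loss in both, means that the imaging comparison is confounded. It won't tell you why dengue staining is low.

Should both lines remain comparably healthy, extend the viability measurements to wells containing both viruses and measure intracellular Binjari RNA. Compare genotypes only when health holds until fixation and those loads are similar. If either requirement fails, use the imager to quantify exclusion in parental cells free of resident viruses, and report that the experiment does not settle Ago2's involvement.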